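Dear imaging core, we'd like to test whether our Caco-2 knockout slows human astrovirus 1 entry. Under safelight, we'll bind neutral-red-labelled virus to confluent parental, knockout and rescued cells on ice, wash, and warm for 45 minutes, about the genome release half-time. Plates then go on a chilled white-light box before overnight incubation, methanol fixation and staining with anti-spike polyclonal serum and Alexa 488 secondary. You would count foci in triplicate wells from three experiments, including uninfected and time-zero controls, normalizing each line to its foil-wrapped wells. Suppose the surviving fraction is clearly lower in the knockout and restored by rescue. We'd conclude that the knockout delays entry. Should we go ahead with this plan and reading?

Neutral red makes a virion light-sensitive only while the dye remains confined with its genome, so the surviving fraction estimates how much infectious virus has uncoated before illumination. Sampling near the half-time leaves room to see a change. With simple first-order kinetics as a rough guide, parental survival would be 50 percent, while a twofold slowing would give about 30 percent.

Entry continuing under the lamp could blur that difference, but chilling should largely halt it within a few minutes, which is short against 45. Incomplete inactivation or unlabelled virus would raise the baseline, and the time-zero wells would expose either. The knockout might also bind less virus or support replication poorly, but those effects should reduce illuminated and foil-wrapped counts proportionally and cancel in the ratio. Selective light damage to knockout cells is unlikely, since little free dye should remain after washing.

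Overnight incubation could allow some progeny to form. However, astrovirus needs extracellular protease activation, normally supplied as trypsin, to spread efficiently, and none is described for that period. Counts should therefore mainly represent first-round infections. Leftover inoculum also carries spike, but a few particles give faint specks compared with the orders of magnitude more capsid protein in an infected cell. Methanol may destroy some epitopes, yet a polyclonal serum recognizes several, and the foil-wrapped and uninfected wells would reveal inadequate staining.

Finally, Caco-2 clones can differ in differentiation and uptake regardless of the targeted gene, but restoration by rescue makes that explanation unlikely. The assay does not separate internalization, trafficking and uncoating, and the proposed conclusion does not require it to.

The risk of a misleading result appears low, so the experiment should go ahead as planned. A clearly reduced surviving fraction that is restored by rescue would support, with good confidence, delayed entry between attachment and genome release.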